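# Try a lower ABR level when estimating broad cochlear synapse loss

When you estimate cochlear synapse counts from evoked potentials, or compare tests for doing so, the stimulus level of the auditory brainstem response (ABR) can decide which test looks best. In CBA/CaJ mice at 16 and 32 kHz, pooling young, aged and noise-exposed-then-aged animals with varied thresholds, wave 1 amplitude at 60 dB SPL predicts synapse counts better than at the usual 80 dB SPL. A good envelope following response (EFR) protocol, using 1000 Hz rectangular modulation at 70 dB SPL, beats the 80 dB ABR but roughly ties with the 60 dB ABR. Testing only at 80 dB therefore understates what the ABR can do.

One possible explanation is that fiber loss degrades responses to weak sounds more than responses to loud ones. Another is that a response nearer threshold better tracks age-related hearing loss, which accompanies synapse loss. The advantage survives adjustment for outer hair cell function with otoacoustic emissions, which weakens the second explanation without excluding it.

To predict broad loss, measure wave 1 amplitude at 60 dB SPL, using 5 ms tone pips and 512 artifact-free trials. Compared with 80 dB, expect prediction error to fall by about half a synapse per inner hair cell, leaving an error of about two. Include 60 dB in any comparison with an EFR. Combining it with the EFR above predicts slightly better than either alone.

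Before calling the 60 dB amplitude more specific to synapses, compare cross-validated errors at 60, 70 and 80 dB in ears with histological counts, then repeat with age and ABR threshold as covariates. If 60 dB wins both times, it carries synapse information beyond those factors. If it wins only before adjustment, specificity remains unsettled, because adjusting for age also removes real variation in synapse counts. If it never wins, keep your usual level. Check first, too, within a single age group, at lower frequencies or in other strains, and don't assume that the advantage carries over to humans.

The usual 80 dB amplitude still serves if you only need a measure that tracks broad loss. For focal loss soon after noise exposure, models calibrated without focal cases predict poorly at all three levels, and 80 dB does at least as well as 60 or 70 dB. There, the slope of wave 1 growth from threshold to 80 dB, adjusted for otoacoustic emission threshold, does somewhat better.

If you can record only one level in mice, choose 60 dB SPL for broad loss and keep 80 dB SPL for recent focal damage.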